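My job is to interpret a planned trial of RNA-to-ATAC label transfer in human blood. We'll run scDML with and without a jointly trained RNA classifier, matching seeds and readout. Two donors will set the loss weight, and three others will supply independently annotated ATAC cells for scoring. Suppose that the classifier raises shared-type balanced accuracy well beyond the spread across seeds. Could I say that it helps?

Teaching a common embedding with labels from just one assay can give an illusory improvement. That assay separates nicely while the other transfers no better, probably because alignment suffers. With GLUE, I'd anticipate an actual loss.

To be fooled that way, though, I'd have to be judging by the RNA side. This score comes from ATAC cells in donors untouched by tuning, so any damage to alignment is already counted. And we're using scDML, which is known to benefit from supervision.

I could take the result at face value. I'd report that the classifier improves scDML's transfer in our blood data, and keep it at the chosen weight.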